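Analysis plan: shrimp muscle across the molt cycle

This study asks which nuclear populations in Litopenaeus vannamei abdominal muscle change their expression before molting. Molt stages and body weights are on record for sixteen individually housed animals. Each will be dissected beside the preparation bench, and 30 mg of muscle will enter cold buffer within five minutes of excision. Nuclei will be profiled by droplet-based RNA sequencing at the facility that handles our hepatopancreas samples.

Nuclei will be isolated with standard Tween-salt-Tris buffer. Detergent becomes a hazard in frozen hepatopancreas, where freezing and thawing have already released the nuclei and Tween can degrade them. The material here is fresh, fibrous muscle. It undergoes no thaw, and its nuclei remain enclosed in fibers whose membranes must be lysed. There is therefore no reason to depart from the usual procedure.

Tissue will be minced on ice for five to ten minutes in buffer containing 0.03% Tween-20. The exact time will be set on spare muscle and then held constant. Suspensions will be strained, washed, centrifuged at 500 g for five minutes at 4°C, and resuspended with RNase inhibitor. A stained aliquot must show free nuclei with intact outlines and little debris before a sample is loaded.

Molt stages will be balanced across preparation days. After removal of low-quality barcodes and doublets, nuclei will be clustered and annotated. Counts will be summed within each population for each animal, and stages will be compared with the animal as the unit of replication.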